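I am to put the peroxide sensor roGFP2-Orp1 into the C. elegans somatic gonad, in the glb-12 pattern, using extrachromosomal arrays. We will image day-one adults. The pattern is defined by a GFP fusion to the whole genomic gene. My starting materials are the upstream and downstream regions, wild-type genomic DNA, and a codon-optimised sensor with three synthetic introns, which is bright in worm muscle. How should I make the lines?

The usual fear with a foreign sensor is that worms won't make it properly, but this version is already bright in muscle.

What gives me pause is that I would be copying a whole gene's pattern using only its two ends. Instructions about where a gene is active can also lie inside it. Replace the middle and those go too, so a construct can be correct at every base and still be silent in the intended cells.

Here the reference reporter has all four glb-12 introns, and a sensor between the flanks would have none of them. Its synthetic introns help expression generally, but don't supply that tissue information. I could spend weeks collecting marker-positive lines with nothing to measure.

For glb-12 the dependence is known: the flanks drive somatic gonad expression only with the native introns present. Conveniently, these work as separate fragments, probably because injected DNA joins into one array and brings intronic enhancers near the promoter. Nobody has established which intron matters, so I'll include them all.

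I'll make the flank-sensor-flank cassette as a linear PCR product. From genomic DNA I'll amplify and purify three short products, covering intron 1, introns 2 and 3 together, and intron 4. The mix will contain the cassette at 50 ng/µL, each fragment at 2–6 ng/µL, and myo-2p::mCherry at 2.5 ng/µL. Then I'll image at least ten animals from several lines, beside the genomic reporter and lines made without fragments, and take ratios only from animals with clear somatic gonad fluorescence.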